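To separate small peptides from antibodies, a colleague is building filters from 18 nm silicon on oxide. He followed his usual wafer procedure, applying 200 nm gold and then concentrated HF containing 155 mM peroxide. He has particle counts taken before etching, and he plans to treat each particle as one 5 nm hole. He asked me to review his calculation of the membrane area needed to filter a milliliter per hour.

That calculation could badly underestimate the open area and misjudge the flow. With this much peroxide, gold on ultrathin silicon moves sideways, opening slits below 10 nm in width but up to micrometers in length, even in an HF-rich bath. I recommended remaking the filters with about 20 mM peroxide and 19 M HF: fresh water, 49% HF and 30% H2O2, 160:320:1 by volume, for about 60 seconds. This potentially lethal acid requires full HF precautions. Before sizing anything, he should exclude slits in wide SEM views, halving the peroxide if they persist, and count circular oxide undercuts as pores.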